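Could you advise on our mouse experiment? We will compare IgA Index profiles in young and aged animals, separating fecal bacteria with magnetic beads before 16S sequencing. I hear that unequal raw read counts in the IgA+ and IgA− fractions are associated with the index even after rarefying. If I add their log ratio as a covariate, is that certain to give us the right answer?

No. The covariate is a practical option, but it has not been demonstrated to make estimates more accurate. If aging changes both coating and read yield, adjusting could erase part of your real effect. Also, the association is known from young children's flow-sorted stool analyzed with V4 MiSeq and DADA2. With mice and beads, take it as a reason to look.

Store log2(IgA+ reads / IgA− reads) before rarefying, and graph it by age group and batch. Little overlap between ages means a confounded comparison. Test it and batch by PERMANOVA on Euclidean distances, respecting your cage structure. Then fit your taxon models, including batch, with and without it under false discovery rate control.

For findings that change, thin one side of deep, balanced pairs to your observed ratios, remaining above rarefaction depth, and reprocess from denoising. If the index moves more than it does between repeated rarefactions, try equalizing reads before denoising. Otherwise, review batch, biomass, blanks and the IgA+ percentage.

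Show both analyses, and base your firm claims on the age effects they share.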